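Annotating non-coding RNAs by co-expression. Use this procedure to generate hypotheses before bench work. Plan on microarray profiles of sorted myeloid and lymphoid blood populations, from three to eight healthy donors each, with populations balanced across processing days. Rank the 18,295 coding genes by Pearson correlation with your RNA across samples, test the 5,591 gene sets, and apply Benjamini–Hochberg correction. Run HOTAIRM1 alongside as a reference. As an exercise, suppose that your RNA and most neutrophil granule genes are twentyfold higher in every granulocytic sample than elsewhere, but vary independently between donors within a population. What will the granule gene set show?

Let's follow the cells to the array. Anticoagulant, separation medium, red-cell lysis, tube walls, antibodies and sorting shear can each stress or activate granulocytes. Extraction releases their RNases onto a small RNA yield, and amplification and labelling can exaggerate the resulting bias. Could that create or hide a correlation? It would have to rival a twentyfold difference present in every granulocytic sample. Handling effects are unlikely to be that large across these genes, and populations are balanced across days.

Now we ask whether independent donor variation spoils the correlation. If we plot our RNA against a granule gene, we get two clouds, with granulocytes high on both axes and everything else low. Twentyfold is about 4.3 log2 units, against donor scatter of roughly 0.5 to 1. Pearson correlation across all samples is dominated by that separation, even with no slope inside either cloud.

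So we expect most granule genes near the top of the ranking, and the set should show strong positive enrichment that comfortably survives Benjamini–Hochberg correction. Myeloid-associated HOTAIRM1 will probably look similar. That gives us a fair hypothesis of granulocyte-associated expression, while any role in regulating granule genes remains a question for the bench.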